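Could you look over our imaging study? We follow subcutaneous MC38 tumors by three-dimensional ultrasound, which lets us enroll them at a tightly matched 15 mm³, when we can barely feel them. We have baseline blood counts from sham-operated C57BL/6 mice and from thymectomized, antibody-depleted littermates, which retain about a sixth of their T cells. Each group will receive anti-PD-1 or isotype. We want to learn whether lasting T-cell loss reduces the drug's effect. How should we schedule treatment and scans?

Reconsider your enrollment size first. Barely palpable MC38 can respond even in severely depleted mice, because the remaining T cells are apparently enough for so small a target. Ultrasound could give you very precise, similar responses in hosts that would differ under greater demand.

1. Prepare enough mice for pilots. Give 200 µg anti-Thy1.2 intraperitoneally, thymectomize a week later, and wait six weeks. Verify that blood T cells are below 20% of sham counts.
2. Place 100,000 MC38 cells under the skin of the thigh, where you can both scan and irradiate.
3. Compare anti-PD-1 alone with isotype at several enrollment sizes, including 100–200 mm³, in both hosts. Larger tumors respond in some laboratories and resist in others, for unknown reasons. If one size separates your hosts, use it.
4. Otherwise, particularly if large tumors resist even in shams, pilot chemoradiotherapy. Randomize within each host at 100–150 mm³, on day 0. That window uses length × width²/2, so enroll by this formula, since reconstructed volumes may differ.
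5. On that day, give all four arms 12 Gy to the tumor with the body shielded, plus one intraperitoneal cisplatin dose of 4 mg/kg. Follow with anti-PD-1 or isotype, 10 mg/kg intraperitoneally, on days 2, 5 and 8.
6. Scan three times weekly until your approved humane endpoint. Fit log volume in a mixed model and test host × treatment × time.
7. In separate animals on days 6, 9 and 12, count PD-1-positive and PD-1-negative tumor CD8 cells, and absolute CD44-positive, PD-1-positive CD8 cells in draining nodes. Totals and percentages can conceal losses.

Chemoradiotherapy probably releases antigen and makes T-cell expansion the bottleneck, so shams can gain from blockade while depleted mice do not. Support for this is limited. Check that your shams show temporary slowing with chemoradiotherapy and clear added benefit from anti-PD-1. If the hosts benefit equally, try a harder setting. Report all settings, and confine your conclusion to the regimen used.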